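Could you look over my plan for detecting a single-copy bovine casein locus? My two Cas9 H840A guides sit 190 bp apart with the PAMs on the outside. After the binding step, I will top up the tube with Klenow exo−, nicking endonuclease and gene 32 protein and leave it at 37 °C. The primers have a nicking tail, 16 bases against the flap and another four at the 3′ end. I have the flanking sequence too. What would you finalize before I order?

Your signal arises when each primer copies strands started by the other. Those first strands apparently terminate where the opposite Cas9 sits, leaving just your four terminal bases to anneal, with gene 32 protein working against them. A whole-primer Tm hides this weakness.

Keep the tails and flap matches. Extend both 3′ ends along the flanking sequence until the bases beyond the protospacer have a nearest-neighbor Tm above 50 °C by themselves, typically at 15–25 bases. That target is empirical, so order a few lengths to confirm it at your locus.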